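To learn whether a second mutation restores DNA repair, plant geneticists inspect chromosomes during meiosis. These can look whole in the first division and fall into fragments in the second, probably because sister chromatids hold broken pieces together until they separate.

Fly physiologists feed hormone precursors to arrested larvae to locate a block in synthesis. Cholesterol can carry a generally weakened larva through one moult, probably using leftover enzyme activity, and so falsely suggest that cholesterol supply was the problem.

In each case, passing an early test conceals a later failure.

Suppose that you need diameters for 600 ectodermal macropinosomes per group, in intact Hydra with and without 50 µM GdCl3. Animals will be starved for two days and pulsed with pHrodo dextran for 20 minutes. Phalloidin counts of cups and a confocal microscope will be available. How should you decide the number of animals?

The available counts come from an earlier stage than the objects you need, and so omit any losses in between. A cup is like the whole-looking chromosome or the first moult, and a filled vesicle is the later test. Scaling by cups would leave the treated group short.

Gadolinium at this dose makes cups much more abundant in intact animals, with no detectable rise in filled macropinosomes. Why is unknown, so proceed from cargo.

1. Pulse and wash untreated animals, relax them in 2% urethane, and immediately count vesicles over your chosen area.
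2. Divide 600 by the yield per animal. A yield of 15 requires 40 animals.
3. Assign that many to each group, and reduce the treated number only if a parallel dextran pilot shows a gain.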